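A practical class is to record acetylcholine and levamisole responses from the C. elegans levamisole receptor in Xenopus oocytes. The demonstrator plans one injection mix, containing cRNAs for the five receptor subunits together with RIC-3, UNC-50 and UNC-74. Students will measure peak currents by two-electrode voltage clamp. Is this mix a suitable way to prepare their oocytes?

**When can combining accessory proteins mislead?**

It can mislead when you are screening candidates to rescue a silent receptor. Brugia malayi ACR-16 responds weakly with RIC-3 plus NRA-2, yet pools containing NRA-2 give less current or none. Such candidates need testing singly as well as pooled.

**Which fact settles the class's case?**

The levamisole receptor is known to need RIC-3, UNC-50 and UNC-74 together. The demonstrator is supplying an established combination, and no candidate is being judged.

**What should be injected?**

Inject the subunits with all three helpers, as planned.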